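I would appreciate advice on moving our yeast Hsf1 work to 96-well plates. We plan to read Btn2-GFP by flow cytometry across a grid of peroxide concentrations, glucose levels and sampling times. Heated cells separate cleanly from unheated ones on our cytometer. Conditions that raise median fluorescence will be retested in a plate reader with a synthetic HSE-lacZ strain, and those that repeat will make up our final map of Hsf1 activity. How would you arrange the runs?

Put both strains through the entire grid, and accept a reproducible rise in either as a candidate. Clean separation after heating says little about other treatments. Btn2-GFP can show glucose withdrawal yet scarcely react to peroxide, while HSE-lacZ can have the opposite blind spot. Run in sequence, the cytometer could exclude peroxide and the plate reader could then exclude starvation.

Start with wild-type pilot plates, divide each normalized reading by its time-matched mock, and note which reporter works for which stress. Experience differs among groups, so establish this on your own instruments.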